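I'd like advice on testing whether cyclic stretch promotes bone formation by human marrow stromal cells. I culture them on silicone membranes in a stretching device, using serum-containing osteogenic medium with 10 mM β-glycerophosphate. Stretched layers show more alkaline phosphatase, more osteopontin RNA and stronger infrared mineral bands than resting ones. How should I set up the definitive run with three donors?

Give both groups 3 mM sodium phosphate (pH 7.4) in place of β-glycerophosphate. Extra alkaline phosphatase means your stretched cells probably release more phosphate, which alone can raise osteopontin and deposition. Donor, culture age and feeding add further swings.

Then acid-extract the layers, quantify calcium and phosphate by colorimetry, and divide moles of calcium by moles of phosphate. A result much under bone's 1.63 suggests precipitation despite good infrared bands. This approach has not worked uniformly across labs, so retitrate on your membranes and monitor phosphate in used medium.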